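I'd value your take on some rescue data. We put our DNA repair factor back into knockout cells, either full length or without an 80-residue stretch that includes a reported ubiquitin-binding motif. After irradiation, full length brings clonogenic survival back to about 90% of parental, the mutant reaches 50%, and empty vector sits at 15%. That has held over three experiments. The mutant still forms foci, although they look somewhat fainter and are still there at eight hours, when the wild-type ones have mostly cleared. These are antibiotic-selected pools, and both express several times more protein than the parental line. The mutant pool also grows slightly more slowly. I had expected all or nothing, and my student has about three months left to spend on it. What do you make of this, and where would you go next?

This looks like a real partial loss of function, with the mutant retaining roughly half the rescue at this dose. That is common for repair factors with several recruitment contacts. Fainter, persistent foci would fit weaker recruitment and slower repair, although the protein might instead be failing to leave repaired sites.

My main reservation is that overexpression could be masking a stronger defect. A pool with many non-expressing cells could also give intermediate survival, so check that first by immunofluorescence. The slower growth matters little if you normalise to each pool's plating efficiency and allow colonies enough time.

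I'd spend the first month making a point mutant in the ubiquitin-binding motif, since 80 residues could contain other functions, and bringing all constructs near endogenous levels by sorting or inducible expression. Use the second for survival curves at 0, 1, 2, 4 and 6 Gy, plus foci at 1, 4, 8 and 24 hours, co-stained for gamma-H2AX. If both signals persist, repair is probably delayed, whereas your factor lingering alone suggests defective release. Keep the third month for repeats and a ubiquitin pulldown.

If the point mutant loses binding and matches the deletion, you can argue that ubiquitin binding promotes repair. If it loses binding but rescues fully, that binding is probably dispensable, and the deletion may instead remove another element, disable an intact neighbour or shorten a necessary spacer. Either gives your student a finished result. Separating those last possibilities would be a later project, using small deletions across the stretch and its flanks, then same-length replacements of any that impair rescue.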